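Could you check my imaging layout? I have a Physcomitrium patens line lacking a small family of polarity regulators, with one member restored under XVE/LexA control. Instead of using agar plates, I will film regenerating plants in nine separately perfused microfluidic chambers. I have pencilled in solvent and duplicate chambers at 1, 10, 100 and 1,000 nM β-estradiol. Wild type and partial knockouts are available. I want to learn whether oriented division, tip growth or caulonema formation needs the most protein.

A tenfold series starting at 1 nM is the customary layout, but all your induced chambers could show the same thing. Graded rescue in moss can be over by 1 nM, with a mere doubling of dose separating developmental states.

1. Reassign the chambers to 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM, and replicate across runs. This change matters most. The low range rests on limited evidence, so recentre with twofold steps if your transitions lie elsewhere.

2. Compare 5 nM with 1 µM before concluding that rescue has levelled off or failed. If the top dose adds expression or rescue, titrate between 1 nM and 1 µM. Silicone devices can absorb estradiol, so run matching plates.

3. If null tissue yields no protoplasts, preculture on about 1 nM. Regenerate protoplasts for two days before starting the doses. Verify that solvent-only plants revert to the null form and that wild type is unaffected by the series.

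4. At five days, record cell shape, division planes, subapical cell length and caulonema frequency. Move plants to ammonium-free medium at unchanged doses and count gametophores at four weeks, on agar and in liquid, since thresholds can differ.

5. In parallel cultures, divide transgene transcript abundance by the summed wild-type abundance of every family member. A plateau may fall short of that total. Check this before raising the dose for stunted plants, because some lines overexpress enough at 1 nM to lose polarity.

6. Order the processes by the lowest dose at which each appears. RT-qPCR may not distinguish doses that your films clearly separate, so report ranks without assigning protein amounts.

7. Compare the intermediate states with your partial knockouts, bearing in mind that surplus caulonemata can signal incomplete rescue.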